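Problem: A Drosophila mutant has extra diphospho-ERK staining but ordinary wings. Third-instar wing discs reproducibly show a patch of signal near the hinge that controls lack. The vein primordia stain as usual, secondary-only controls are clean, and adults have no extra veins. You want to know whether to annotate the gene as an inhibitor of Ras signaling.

Possible cause: The added phosphorylation may not drive vein formation. In worms, rskn-1 loss adds phospho-ERK in the gonad loop, yet suppresses activated Ras and enhances weak ERK. Ras-driven small oocytes are tied to another zone, early pachytene.

Remedy: Quantify vein primordia and hinge separately. Cross the mutation into activated Ras and weak rolled (ERK) backgrounds, and score veins. Annotate it as an inhibitor if its loss worsens the former and relieves the latter.

Caution: Verify phosphatase controls in your own region and readout. Even the direction of worm lip-1's germline effect is contested.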